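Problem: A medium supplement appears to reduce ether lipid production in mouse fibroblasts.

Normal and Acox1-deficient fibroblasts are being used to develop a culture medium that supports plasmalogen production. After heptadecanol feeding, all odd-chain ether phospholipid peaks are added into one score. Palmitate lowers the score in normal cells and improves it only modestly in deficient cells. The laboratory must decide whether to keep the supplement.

Explanation: The score arises from heptadecanol entering both ethanolamine (PE) and choline (PC) ether lipids, which can respond differently. In HeLa cells, palmitate suppresses wild-type ether PC labeling, while beta-oxidation mutants regain nearly normal ether PE with no PC improvement. One score blurs these effects. Evidence is limited to one dose and time in that line, so examine both classes in your fibroblasts.

Remedy:

1. Split the score by head group, leaving out diacyl species.
2. Run a labeling time course to confirm that PE(O-39:7) and PC(O-37:4) are plentiful and accumulate. If not, choose among O-37:4, O-37:5, O-39:6 and O-39:7 within each class.
3. Incubate for 24 hours with 40 µM heptadecanol or vehicle in each medium.
4. Multiply each marker-to-class-standard area ratio by standard amount per mg protein, and deduct the vehicle result.
5. Base the decision on whether palmitate lifts the deficient cells' PE marker toward normal cells in both media. Record PC separately.

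Verification: Other labeled ether PEs should move with the marker, and cells lacking AGPS or PEX1 should incorporate almost nothing.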